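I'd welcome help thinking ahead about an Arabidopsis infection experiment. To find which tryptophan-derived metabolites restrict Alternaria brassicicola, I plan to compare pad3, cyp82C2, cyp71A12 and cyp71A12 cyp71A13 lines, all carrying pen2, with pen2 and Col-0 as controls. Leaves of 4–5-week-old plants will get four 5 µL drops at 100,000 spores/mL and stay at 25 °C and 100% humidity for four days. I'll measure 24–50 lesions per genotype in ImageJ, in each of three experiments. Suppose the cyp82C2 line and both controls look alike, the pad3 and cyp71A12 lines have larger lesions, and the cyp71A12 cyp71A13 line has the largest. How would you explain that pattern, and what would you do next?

I'd start by placing each mutation on the pathway. PAD3 finishes camalexin synthesis, and CYP71A13 supplies most of its precursor in leaves. CYP71A12 contributes mainly to induced indole-3-carboxylic acid (ICA) derivatives and indole-3-carbonyl nitrile (ICN), which CYP82C2 converts to 4-hydroxy-ICN. Since pen2 resembles Col-0, PEN2 appears dispensable for limiting lesions here, and I'd compare the other lines with pen2.

My first worry is that CYP71A12 can also feed camalexin, so the whole pattern might reflect different degrees of camalexin loss. For that to work, cyp71A12 would need a substantial camalexin deficit, and pad3 would need to retain appreciably more than the cyp71A12 cyp71A13 line. Neither seems likely, because CYP71A13 sustains leaf production and pad3 already makes almost none. The extra susceptibility therefore points to something beyond camalexin.

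I also wonder whether larger lesions could reflect more host cell death without more fungus. That would require these mutations to uncouple damage from colonisation, whereas this necrotroph's lesions generally track its spread and camalexin inhibits it directly. I wouldn't expect that to reverse the ranking.

So I'd read the pattern as two contributions to resistance, one from camalexin and one from CYP71A12-dependent metabolites, with the largest lesions appearing when both are lost. The cyp82C2 result suggests 4-hydroxy-ICN is dispensable, leaving ICA derivatives as my leading candidates, although ICN remains possible. Next I'd measure camalexin, ICN, and free and conjugated ICA by LC-MS in mock-treated and infected leaves at about 24 and 48 hours, expecting cyp71A12 to retain camalexin but accumulate less of the ICA derivatives. I'd make pen2 pad3 cyp71A12, which should approach the most susceptible line, and test pen2 fox1 to probe the ICN branch. Fungal DNA qPCR and microscopy would then show whether these defences restrict entry or subsequent hyphal growth.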